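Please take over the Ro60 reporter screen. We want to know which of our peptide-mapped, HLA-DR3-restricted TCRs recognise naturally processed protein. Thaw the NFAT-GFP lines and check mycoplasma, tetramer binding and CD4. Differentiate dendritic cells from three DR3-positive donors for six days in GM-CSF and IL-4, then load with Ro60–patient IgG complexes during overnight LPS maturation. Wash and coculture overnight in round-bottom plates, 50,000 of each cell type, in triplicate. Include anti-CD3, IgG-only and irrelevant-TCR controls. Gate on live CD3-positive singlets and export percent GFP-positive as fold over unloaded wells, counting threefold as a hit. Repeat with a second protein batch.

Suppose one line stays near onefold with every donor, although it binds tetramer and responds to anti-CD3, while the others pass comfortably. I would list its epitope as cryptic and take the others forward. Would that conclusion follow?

A line can sit near onefold because it never switches on or because it is already on in the unloaded wells. Tetramer binding and the anti-CD3 response argue against a missing receptor or broken reporter, and your CD4 check covers coreceptor loss. Failed loading or poor maturation is also unlikely when the other lines pass with the same donors. None of those checks, however, establishes that the denominator is free of antigen.

That matters because Ro60 is a ubiquitous self protein. The dendritic cells make their own and can deliver it to class II compartments through autophagy or uptake of dying neighbours during the week in culture. If this epitope is presented efficiently from that supply, the line could be near its plateau before you add any complexes. As an illustration, 40% GFP-positive without loading and 44% with loading gives 1.1-fold, and any baseline above a third makes threefold impossible. You would then label a naturally processed epitope cryptic and discard perhaps your most interesting receptor.

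The IgG-only wells contain the same endogenous Ro60, while the irrelevant TCR cannot see it. Changing donors or protein batches preserves the problem. The other lines could pass simply because their epitopes need a larger antigen dose. Alternatively, a truly silent line might bind multivalent tetramer yet be too insensitive to respond to the amounts of peptide on a cell.

I am fairly confident that the ratio alone risks a false cryptic call, although I cannot tell which explanation applies here. Take the passing lines forward, but hold this one for two checks. First, compare its raw GFP percentage on unloaded dendritic cells with reporter alone, with and without HLA-DR blockade. A high, blockable baseline would suggest endogenous presentation, though it would not prove that Ro60 is the source. Second, titrate the mapped peptide onto the same dendritic cells. Call the epitope provisionally cryptic only if the baseline is low and the line responds sensitively to peptide but not to protein.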